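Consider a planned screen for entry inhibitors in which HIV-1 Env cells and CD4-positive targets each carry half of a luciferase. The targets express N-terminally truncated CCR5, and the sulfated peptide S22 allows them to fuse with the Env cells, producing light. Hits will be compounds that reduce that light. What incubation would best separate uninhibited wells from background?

Only peptide-dependent light provides the screening window, which equals signal with S22 minus signal without it. For one Env, if not more, fusion rises severalfold over direct 37°C coculture when peptide is present throughout a cool hold, but late addition gains essentially nothing. Peptide must therefore enter with the cells: add 200 μM S22 at mixing, hold for 2 h at 27°C, then give 2 h at 37°C. Because this assay differs, calculate the window for both that schedule and direct 37°C incubation at equal dose. Screen with the hold if it clearly widens the window, and otherwise without.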